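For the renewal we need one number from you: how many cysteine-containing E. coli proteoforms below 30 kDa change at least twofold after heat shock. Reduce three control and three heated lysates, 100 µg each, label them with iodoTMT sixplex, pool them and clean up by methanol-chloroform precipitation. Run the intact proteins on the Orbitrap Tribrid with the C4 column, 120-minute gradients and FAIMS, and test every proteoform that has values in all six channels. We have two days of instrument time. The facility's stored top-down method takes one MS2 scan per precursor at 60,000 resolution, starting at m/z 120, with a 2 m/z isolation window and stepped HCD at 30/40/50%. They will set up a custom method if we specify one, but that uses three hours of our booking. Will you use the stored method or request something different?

I need reporter intensities good enough to test in all six channels, so what could stop the stored method from delivering them? The scan starts at m/z 120, below the reporters at 126 to 131, and 60,000 resolution easily separates a sixplex. Coisolation could compress twofold changes, but a 2 m/z window with FAIMS is already a reasonable defense, and narrowing it would cost signal.

That leaves the collision energy. Stepping through 30/40/50% is a sensible compromise for peptides, or for intact proteins carrying amine-reactive TMT on every lysine. But iodoTMT labels only cysteines. Taking typical frequencies of about 1% cysteine and 5 to 6% lysine, a 150-residue protein would carry one or two tags instead of around nine. Those few tags must compete for the energy with a long backbone full of cleavable bonds. I therefore see a real risk of good sequence spectra with weak or missing reporters.

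Would that actually change my number? Every missing channel removes a proteoform, and strongly regulated ones are especially exposed because three of their channels are already low. I could undercount exactly what the renewal asks for. Simply raising the energy should release more reporters, but it would also break up the large fragments I need for identification, so I want a separate scan for each job.

Setup takes three of my 48 hours, assuming round-the-clock access, and paired scans will sample fewer precursors. Still, I have only one pooled sample and time for many injections, and identifications without reporters add nothing to the count.

I can't be sure the stored method would fail, but I'm fairly confident the trade is worthwhile. I'll request a custom method with two MS2 scans per precursor, one at high HCD energy, around 80% as a starting value, for reporters and one at moderate energy for identification. I'll check six-channel completeness on the first injection before queuing the rest.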